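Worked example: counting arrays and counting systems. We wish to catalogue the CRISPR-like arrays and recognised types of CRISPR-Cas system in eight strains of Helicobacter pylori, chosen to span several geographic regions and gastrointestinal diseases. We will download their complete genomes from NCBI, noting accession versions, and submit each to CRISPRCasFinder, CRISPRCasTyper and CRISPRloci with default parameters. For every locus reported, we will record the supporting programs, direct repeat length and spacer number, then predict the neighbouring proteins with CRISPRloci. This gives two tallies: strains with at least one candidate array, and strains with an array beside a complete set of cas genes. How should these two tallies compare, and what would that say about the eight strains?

The first tally should be larger: several strains, perhaps all eight, will yield a candidate array, while the second tally will probably be zero. H. pylori generally lacks CRISPR-Cas systems, but its repeat-rich genome contains short sequences that resemble arrays.

Could default settings be hiding real systems? All three programs would have to overlook an entire cas operon in a complete genome. Their protein profiles cover the recognised types, including those in related bacteria such as Campylobacter, and we are also inspecting each array's neighbours, so this is very unlikely. We would conclude that these strains lack a recognised, complete CRISPR-Cas system, and that their candidates are orphan arrays or ordinary repeats.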